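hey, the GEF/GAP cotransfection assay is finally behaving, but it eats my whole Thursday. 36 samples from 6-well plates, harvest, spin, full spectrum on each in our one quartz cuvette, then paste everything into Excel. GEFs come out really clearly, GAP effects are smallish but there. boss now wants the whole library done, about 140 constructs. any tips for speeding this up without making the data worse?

Move to 96-well plates and read the live, attached cells in a fluorescence plate reader, which removes the harvesting, spinning and cuvette. Assuming a CFP/YFP sensor in 293T-type cells:

1. Reverse transfect about 25,000 cells per well in poly-D-lysine-coated, black, clear-bottom plates. Start with 100 ng total DNA at your current plasmid ratio, multichanneled from a normalized stock plate.
2. At your usual time point, swap gently into HEPES-buffered saline. Bottom-read with excitation near 430 nm and emission at 475 and 530 nm, plus directly excited YFP to check expression.
3. Put mock-transfected blanks, sensor plus empty vector, a known GEF and a weak GAP on every plate. Triplicates of 140 constructs fill about nine plates if you skip the edges. Run the set on three separate days.
4. Script the blank subtraction, ratios and normalization to each plate's control.

First compare one plate against the cuvette, using your weakest GAPs and GEFs plus active and inactive sensor mutants. Trypsinizing can drop a TC10 sensor to baseline, leaving GAPs little to switch off. Yours may differ, so see where sensor alone sits between the mutants in each format. If it's near the active mutant when attached, GAP effects should grow but GEF effects may shrink, so trypsinize the GEF wells and read them in suspension. If it's low either way, help the GAPs with more replicates or raise baseline activity with a little GEF.

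If the reader isn't sensitive enough, use an automated microscope, especially for the GAPs. The GEFs can stay in the cuvette, where reading two wavelengths in disposable fluorescence cuvettes will still save you hours.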